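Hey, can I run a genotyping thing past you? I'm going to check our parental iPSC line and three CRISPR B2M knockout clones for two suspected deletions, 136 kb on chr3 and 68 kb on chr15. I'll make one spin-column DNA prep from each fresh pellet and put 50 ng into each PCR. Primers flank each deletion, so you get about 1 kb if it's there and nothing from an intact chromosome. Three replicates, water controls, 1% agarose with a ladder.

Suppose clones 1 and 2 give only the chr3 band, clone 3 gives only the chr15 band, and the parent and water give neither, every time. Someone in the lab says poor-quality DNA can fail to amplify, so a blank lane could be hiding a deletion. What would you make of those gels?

Your labmate's concern is reasonable for an assay in which an intact chromosome and a failed reaction both give a blank lane. But your gels would already contain most of the controls needed to answer it. Each clone's prep gives a 1 kb product with one primer pair, so that DNA is amplifiable, and each primer pair works on at least one other prep. To hide a deletion, poor DNA would have to abolish one 1 kb product every time while allowing another from the same prep. Degradation and inhibitors are unlikely to be that selective, and 50 ng supplies roughly 8,000 cells' worth of template.

The parent is the only sample without a positive band of its own. Still, a fresh column prep is unlikely to fail at 1 kb when three prepared the same way work. Also, if the parent carried either deletion throughout, all three clones should have inherited it, and they haven't. An ordinary 1 kb control amplicon would close that small gap if you wanted to.

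A very rare parental subpopulation could escape detection, so the blanks don't establish when the deletions arose. The shared band in clones 1 and 2 suggests a common ancestral cell, which could have existed before editing. That affects what you can say about the cause, but not the clone genotypes.

I would score clones 1 and 2 as carrying the chr3 deletion, clone 3 as carrying the chr15 deletion, each clone as negative for the other, and the parent as having neither detectable. Poor DNA is not a persuasive explanation for this pattern. The bands don't tell you whether one or both copies are deleted, so you would need a copy-number assay inside each interval if zygosity matters.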